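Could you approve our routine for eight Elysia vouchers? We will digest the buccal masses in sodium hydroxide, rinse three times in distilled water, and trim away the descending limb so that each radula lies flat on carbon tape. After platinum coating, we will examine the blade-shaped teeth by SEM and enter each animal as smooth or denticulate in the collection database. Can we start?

One step removes part of a series before anyone has looked at it. Discarding the oldest portion is harmless only if it holds nothing that the newer portion lacks. Otherwise the remainder looks more uniform than the original, and the contrary evidence is gone for good.

For you, that portion is the descending limb. Any slug whose visible denticles lay only there would be catalogued as smooth, and later users might separate it from its own species.

Those used teeth are informative. In Elysia, one can be denticulate while the active tooth of the same radula is smooth. There are too few observations to say how common this is, and wear remains an untested explanation.

Start once you have dropped the trimming. Mount each radula intact on its side, with the edges of both limbs showing, and make an overview map numbered from the active tooth. Take close-ups along every fully formed edge within reach, tilting the stage before calling any smooth. Give each tooth a position, a damage note and a score, with "unscorable" available. Add database fields for denticulate and scorable counts in each limb. Keep "smooth" for animals without denticles in either, stating coverage and resolution, and add a mixed category flagged as insufficient by itself for separating species.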